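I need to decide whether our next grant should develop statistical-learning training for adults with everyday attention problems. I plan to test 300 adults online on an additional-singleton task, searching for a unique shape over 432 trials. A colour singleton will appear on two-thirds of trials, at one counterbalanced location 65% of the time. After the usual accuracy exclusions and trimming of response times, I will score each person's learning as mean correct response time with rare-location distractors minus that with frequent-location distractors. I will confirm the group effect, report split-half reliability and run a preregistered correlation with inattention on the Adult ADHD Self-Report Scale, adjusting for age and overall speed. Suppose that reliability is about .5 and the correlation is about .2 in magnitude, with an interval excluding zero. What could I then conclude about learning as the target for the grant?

My score is the distractor cost at rare locations minus the cost at the frequent location, so it depends on how much distraction there is to reduce. Someone with a 100 ms cost who suppresses half of it scores 50 ms, while someone with a 40 ms cost who also suppresses half scores 20 ms. If inattentive people are simply captured more strongly, I could get a positive correlation with no difference in learning. A negative one would be more suggestive, but could mean that they learn the location normally and are worse at applying suppression.

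Noise is not the main obstacle. With 300 people, a correlation of .2 has an interval of roughly .09 to .31, and reliability of .5 would tend to weaken an association. Correcting for that gives about .28. But the reliable part of the score could itself be susceptibility to capture. Adjusting for age and overall speed handles general slowing without removing that susceptibility, and confirming the group effect does not explain why individuals differ.

Location repeats are also much more common at the frequent location, so short-lived priming could contribute. Removing them would still leave the scaling problem.

I do have 144 distractor-absent trials for estimating capture. Simply adding rare minus absent as a covariate would be misleading, though, because it shares the rare-location mean, and its error, with my score.

I am fairly sure I could conclude only that inattention is modestly associated with how much distraction varies by location. That would not identify deficient learning or show that training would help. I will not build the grant on that result. Before running the study, I will add an opening block with equally likely distractor locations and preregister whether the association survives accounting for this independent measure of capture, allowing for its measurement error. Only a remaining deficit would justify proposing a training pilot.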